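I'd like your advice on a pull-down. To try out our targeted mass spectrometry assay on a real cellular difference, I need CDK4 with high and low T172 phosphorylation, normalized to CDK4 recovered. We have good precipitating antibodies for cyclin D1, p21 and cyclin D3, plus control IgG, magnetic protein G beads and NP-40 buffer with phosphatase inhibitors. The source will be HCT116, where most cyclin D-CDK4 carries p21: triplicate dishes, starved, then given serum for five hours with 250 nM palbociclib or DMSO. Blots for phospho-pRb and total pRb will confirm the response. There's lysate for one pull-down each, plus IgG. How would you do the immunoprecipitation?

The CDK4 in these cells is divided among several pools, and your antibody decides which one reaches the spectrometer. Some is free or held by chaperones or INK4 proteins, with little T172 phosphorylation. Most of the cyclin-bound kinase carries p21, and a smaller share sits on cyclin D without it.

Palbociclib blocks what CDK4 does, whereas T172 is phosphorylated by an upstream activating kinase. Your phospho-pRb blot can therefore fall convincingly without T172 falling at all. To get a difference, you need a pool whose activation depends on continued CDK activity. The p21-bound pool has such a route: p21 hinders T172 phosphorylation, and phosphorylation of p21 by active CDK4 and CDK2 helps relieve that block. Serum should start this feedback, and palbociclib should interrupt it.

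Complexes without p21 have no such reason to lose the phosphate. The drug can occupy and stabilize them in their phosphorylated state, a particular risk with cyclin D3. A D3 pull-down could thus mix a falling pool with a rising one, flattening or reversing your contrast. Cyclin D1 is a better bet, since most of its complexes should carry p21, but it still collects both kinds. Anti-p21 selects the pool you want, and here that pool is abundant.

Once the cells are lysed, cold NP-40 buffer should preserve the complexes, and your inhibitors protect the phosphate. The antibody will also bring down CDK2 and CDK6, but their activation-loop peptides differ in sequence from that of CDK4. If treatment changes how much CDK4 binds p21, normalizing to recovered CDK4 accounts for it, while IgG shows nonspecific recovery. The result will describe p21-bound CDK4, which is all an assay trial needs.

I would use anti-p21 for every dish, with equal protein inputs and the matched IgG. Capture on protein G for a few hours at 4°C, wash briefly in lysis buffer and then detergent-free buffer, and denature and digest the captured material. Measure the T172 phosphopeptide against unmodified CDK4 peptides from the same digest, expecting DMSO to be high and palbociclib low.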